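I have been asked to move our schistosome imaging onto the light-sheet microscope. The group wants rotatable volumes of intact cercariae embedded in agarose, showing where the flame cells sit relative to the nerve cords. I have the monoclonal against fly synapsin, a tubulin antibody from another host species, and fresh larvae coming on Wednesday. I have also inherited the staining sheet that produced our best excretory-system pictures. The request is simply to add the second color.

The inherited sheet includes five minutes in 2 µg/mL Proteinase K, and that is the step I must remove. It suits flame cells but impairs synapsin staining, probably through digestion of the epitope. It often eliminates tubulin labeling in nerves as well. I could collect beautiful volumes of flame cells with no cords, whichever microscope I used. My most sensitive target has to set the preparation.

I will vigorously mix the larvae one to one with 8% formaldehyde in artificial pond water, giving 4%, and fix for a full 2 hours. Rinses will be in PBSTx (PBS plus 0.3% Triton X-100), with the animals settling between changes. Next comes 1% SDS in PBS for 20 minutes, free of protease. I assume room temperature, since SDS comes out of solution when chilled.

After another rinse, I will block for roughly 2 hours in PBSTx with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20. The primaries go on overnight at 4 °C, followed by over 2 hours of washing and another night at 4 °C in fluorescent secondaries at 1:400–1:500. Then I will wash and add DAPI.

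Before embedding, I want to see neuropil ringed by nuclei, the head's cords and commissures, and both tail cords. Dim nerves will not be a reason to digest. My fallback is tyramide, which is said to give better signal-to-noise: peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, a 2-hour wash, and fluorescein tyramide at 1:50.

The evidence here is only qualitative, and I cannot say how much the fixation and the SDS each contribute. Our tubulin antibody is also untried under these conditions, so I will inspect each structure in aliquots prepared with and without enzyme before booking the instrument.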